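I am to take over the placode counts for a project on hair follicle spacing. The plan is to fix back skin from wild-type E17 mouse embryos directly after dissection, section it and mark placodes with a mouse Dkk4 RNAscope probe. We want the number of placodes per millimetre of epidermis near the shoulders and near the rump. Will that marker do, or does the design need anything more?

The trouble I remember with this gene belongs to human fetal skin. There, uncultured placodes are essentially negative for DKK4 in situ, so one finds them with EDAR and proves the probe on explants given WNT3A and RSPO2. My sections will be E17 mouse back, where placodes stain abundantly with no stimulation at all. Dkk4 is a sound marker here, and explant cultures would add nothing to the count.

What I need is ordinary care. I'll keep fixation, section thickness and orientation the same for both regions, and run the standard positive and negative control probes. I'll count each discrete Dkk4-positive epidermal focus with placode morphology, spacing the sections so that I don't score one placode twice. Dividing by the length of epidermis examined gives the value for each region, and each embryo serves as one replicate.

If a slide comes out empty, I'll treat it as a probable technical fault and look at its controls. I'm ordering the mouse probe and going ahead as planned.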